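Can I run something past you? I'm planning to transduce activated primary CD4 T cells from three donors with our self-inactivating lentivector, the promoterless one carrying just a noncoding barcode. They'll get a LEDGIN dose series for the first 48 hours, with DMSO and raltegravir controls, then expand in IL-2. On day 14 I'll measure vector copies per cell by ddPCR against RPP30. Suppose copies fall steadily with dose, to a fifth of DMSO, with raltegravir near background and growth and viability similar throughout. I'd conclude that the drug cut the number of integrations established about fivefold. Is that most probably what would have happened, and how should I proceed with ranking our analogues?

The first issue is whether anything other than fewer integrations could lower copies per cell. Total vector ddPCR also detects unintegrated DNA and plasmid carried over from production. However, two weeks of expansion should dilute both heavily, and raltegravir near background would show that little remains. That control also argues against much integration occurring after drug withdrawal, although washout kinetics could differ between compounds.

Next, integrations might be present but missed. LEDGINs can redirect residual integration away from active genes and leave proviruses more often silent, which would exaggerate inhibition measured with a fluorescent reporter. Here the readout is DNA, so a silent provirus still counts, and no expression-based selection is involved.

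Integrations could also form and then disappear with their host cells. Yet a promoterless, self-inactivating barcode vector makes no toxic product and has little capacity to activate neighbouring genes. Occasional insertions may affect fitness, but a fivefold population shift within fourteen days is implausible, especially with similar growth and viability. The strong effect of LEDGINs on virion maturation is also irrelevant, because the particles were made before treatment and cannot spread.

The proposed reading is therefore very probably correct: the drug reduced established integrations about fivefold. The assay does not identify the inhibited step, but that conclusion does not require it.

Ranking can go ahead as planned, using the same vector lot and input across analogues. Normalise copies to each donor's DMSO value, fit dose response curves, and compare half-maximal concentrations and maximal inhibition with donor as the replicate. Analogues whose differences fall within the uncertainty of those paired comparisons should be treated as tied.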